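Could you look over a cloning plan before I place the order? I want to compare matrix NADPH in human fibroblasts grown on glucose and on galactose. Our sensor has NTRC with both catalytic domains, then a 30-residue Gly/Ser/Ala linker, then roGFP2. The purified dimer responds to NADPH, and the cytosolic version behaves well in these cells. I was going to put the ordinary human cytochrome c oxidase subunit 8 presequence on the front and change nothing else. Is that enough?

Most people would first add the presequence and leave the rest alone, and for your construct that is the right choice. Targeting can fail when this sensor carries a longer flexible linker, around 45 residues. Yours is already 30, a length compatible with mitochondrial accumulation, so order it as planned. Further trimming could hinder contact between the domains, and you have no reason to seek a stronger presequence.

Order an inactive partner too, identical except that all four NTRC active-site cysteines become serines. Image both against a mitochondrial marker, as you would any new construct, and use protease protection if you need proof that they are in the matrix.

Then perturb NADPH supply and look for a response that the mutant lacks. Both will react to dithiothreitol and peroxide, so use those for calibrating the 405/488 nm ratio at full reduction and oxidation in the mitochondria.

For each sugar, include untreated cells imaged over the same period. Nutrient-poor buffer can make the mitochondrial signal drift toward oxidation, which could confuse your comparison.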